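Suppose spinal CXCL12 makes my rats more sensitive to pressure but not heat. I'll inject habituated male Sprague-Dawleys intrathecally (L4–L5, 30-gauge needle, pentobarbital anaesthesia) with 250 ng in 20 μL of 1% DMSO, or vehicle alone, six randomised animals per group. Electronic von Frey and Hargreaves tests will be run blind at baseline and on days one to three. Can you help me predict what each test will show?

If your supposition is right, the CXCL12 rats will withdraw at lower forces on electronic von Frey than the vehicle rats, while Hargreaves latencies will stay near baseline in both groups. Expect the mechanical change in both hind paws, because a lumbar intrathecal dose reaches both sides of the cord. It will probably be clearest on day one and then fade, although its duration depends on how long the sensitisation outlasts the injected protein.

The tests can diverge because mechanical and heat responses rely on partly different afferents and dorsal horn circuits. Sensitising the mechanical pathway lowers the force needed for withdrawal without necessarily shortening the time to withdraw from heat.

You might wonder whether DMSO could itself irritate or numb the nerve roots. To distort the result, it would need to have an effect lasting a day or more, yet you are giving only 0.2 μL of DMSO, at a concentration well below those associated with conduction block. It is further diluted in cerebrospinal fluid and should clear long before the first test. Both groups also receive the same amount, along with the same puncture and anaesthetic, so it would not explain a difference between them.

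Average the two hind paws for each rat and compare the groups over time with a repeated-measures analysis. You should see the von Frey curves separate after baseline and the Hargreaves curves overlap.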